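When we call something inactive, where did we test it? The protein TAPBPR helps load immune molecules with peptides. Its TN6 mutant cannot bind the mature molecules, so it looks like a perfect negative control. Yet overexpressed in cells, it still helps them reach the surface, probably by assisting newly made ones.

Pharmacologists have a similar problem. A β2 adrenergic receptor with an "uncoupling" mutation ought to give a flat response. Overexpress it, and you get a substantial calcium signal, probably because a few receptors at the surface feed a powerful amplifying pathway. Both labels fail in a setting that makes the most of what function remains.

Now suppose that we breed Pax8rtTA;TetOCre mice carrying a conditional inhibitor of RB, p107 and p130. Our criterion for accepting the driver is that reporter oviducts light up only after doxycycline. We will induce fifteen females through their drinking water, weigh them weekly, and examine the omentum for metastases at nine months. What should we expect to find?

Notice that we are certifying "off" in one place and trusting it everywhere. Activity may survive in another setting, and a sensitive response can enlarge it. The oviduct is our binding test, reassuring within its limits, and cell division is our amplifier. The analogy cannot name the vulnerable organ, but we know it for this line. Thymic epithelium recombines without doxycycline, and losing RB family function makes it proliferate. Expect early tubal lesions, but also expect enlarged thymi to kill nearly every mouse within about two months, before widespread metastasis.

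When you validate, then, ask where your mutation would hurt as well as where your promoter is expressed. Take thymus, oviduct and ovary from six treated and six never-treated reporters, and count labeled cells within the keratin-positive thymic epithelium. If you find them, pilot the real genotype, watching breathing and weighing thymi.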